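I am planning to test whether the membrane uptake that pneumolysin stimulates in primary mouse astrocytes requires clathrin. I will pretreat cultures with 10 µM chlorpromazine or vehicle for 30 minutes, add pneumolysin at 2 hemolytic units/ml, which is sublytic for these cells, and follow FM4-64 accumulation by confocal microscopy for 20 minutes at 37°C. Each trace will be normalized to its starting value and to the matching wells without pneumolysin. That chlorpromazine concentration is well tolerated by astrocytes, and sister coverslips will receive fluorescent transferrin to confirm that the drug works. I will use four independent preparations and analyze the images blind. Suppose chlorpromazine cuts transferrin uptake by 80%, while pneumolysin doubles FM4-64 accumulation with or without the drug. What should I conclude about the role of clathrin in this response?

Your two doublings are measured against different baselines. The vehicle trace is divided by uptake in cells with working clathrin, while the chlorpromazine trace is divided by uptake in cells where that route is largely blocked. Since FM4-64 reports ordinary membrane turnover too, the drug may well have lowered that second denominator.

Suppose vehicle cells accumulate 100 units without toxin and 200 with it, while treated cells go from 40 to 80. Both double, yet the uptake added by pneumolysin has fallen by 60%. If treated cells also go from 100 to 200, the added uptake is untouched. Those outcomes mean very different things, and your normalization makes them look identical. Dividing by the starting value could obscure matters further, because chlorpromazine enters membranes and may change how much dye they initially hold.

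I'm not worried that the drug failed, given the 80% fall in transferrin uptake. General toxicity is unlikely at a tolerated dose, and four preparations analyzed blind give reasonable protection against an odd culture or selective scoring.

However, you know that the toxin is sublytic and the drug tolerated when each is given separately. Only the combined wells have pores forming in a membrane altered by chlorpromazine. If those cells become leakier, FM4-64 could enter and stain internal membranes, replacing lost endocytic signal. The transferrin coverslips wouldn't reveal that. Nor would finding the dye in vesicles settle it, because injured cells can take up extra membrane as they repair themselves. Comparing absolute increments would fix the baseline problem, but either kind of damage signal would still be counted in them. I can't tell whether this happens in your astrocytes, and nothing in the plan measures it.

So don't conclude that clathrin is dispensable. You could report only that chlorpromazine did not reduce the fold increase at this toxin dose. Measure the fraction of cells that admit propidium iodide during the same 20 minutes with vehicle, drug, toxin and both together. Then repeat the uptake comparison at lower pneumolysin doses, looking for one that still stimulates uptake while the combination adds no damage. If inhibition appears there and vanishes only where permeabilization rises, the original result cannot identify the route. If uptake persists in demonstrably intact cells, you have your first real evidence against a need for clathrin.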